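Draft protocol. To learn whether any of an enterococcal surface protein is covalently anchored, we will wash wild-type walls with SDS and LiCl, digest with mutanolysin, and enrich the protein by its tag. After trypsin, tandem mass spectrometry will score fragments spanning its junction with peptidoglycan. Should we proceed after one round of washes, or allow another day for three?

Comments. Recovery from washed walls can make a bystander look like a component, much as blurred images lend one membrane pit the proteins of its neighbour. On a blot, even protein from sortase-free cells can seem anchored this way.

That confusion requires a signal that linked and unlinked molecules both produce. This readout has none, because trapped protein has no junction with peptidoglycan to fragment. Extra washing would not make the identification more valid, so keep the shorter protocol.

1. Wash once with each reagent.
2. Digest, enrich and trypsinise as drafted.
3. Report covalent anchoring if the spectra identify the linked peptide.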